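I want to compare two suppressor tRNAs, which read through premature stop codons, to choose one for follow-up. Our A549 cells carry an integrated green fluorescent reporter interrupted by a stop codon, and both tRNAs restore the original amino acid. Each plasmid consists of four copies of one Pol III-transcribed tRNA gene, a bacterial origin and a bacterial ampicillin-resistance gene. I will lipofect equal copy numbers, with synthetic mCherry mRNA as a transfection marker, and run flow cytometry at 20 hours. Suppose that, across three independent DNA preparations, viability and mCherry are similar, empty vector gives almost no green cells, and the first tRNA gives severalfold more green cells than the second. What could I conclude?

The cytometer counts cells whose green signal crosses a gate, which requires enough full-length reporter to have been made and matured by 20 hours. Since empty vector gives almost none, spontaneous readthrough and transfection-induced autofluorescence cannot explain your positives. Both tRNAs restore the original amino acid, so the finished protein should also be equally bright per molecule.

The less direct step is from similar mCherry to similar plasmid delivery. The mRNA only has to reach the cytoplasm, whereas the tRNA genes must reach the nucleus, largely when its envelope breaks down at mitosis. A549 cells divide roughly once a day, so some red cells will probably have no active plasmid yet. But would that favour one tRNA? Your plasmids share the same design and should be nearly the same size, and they enter the same cells at equal copy number. Limited nuclear entry should therefore lower both counts without changing their order. A poor batch of DNA could favour one, but is unlikely to do so across three independent preparations.

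Toxicity could mislead you if the second tRNA were actually the stronger suppressor and killed its host cells or slowed their translation. Hiding a severalfold difference that way would take substantial damage, which is hard to square with similar viability and mCherry.

Then there is the gate itself. When many cells sit near the threshold, a modest rise in fluorescence can multiply the number counted as green. That affects the size of the ratio, but more green cells still means more readthrough. The advantage could come from expression, processing, charging or decoding, and any of those is a legitimate reason to prefer a construct.

You could conclude, with good confidence, that the first tRNA construct produces more readthrough of this stop codon in this reporter in A549 cells at 20 hours. The comparison is sound for choosing between them, so run it as planned and, given that result, take the first one forward.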